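When a chemical that modifies a cell's transporter protein only halves its binding activity, a hasty reader concludes that the modified protein still partly works. But if the target faces inward, much of it may never have been modified, because too little chemical crosses the membrane. With enough detergent to open the cells, inhibition can become complete.

RNA purification from sputum has a related difficulty. Bacterial DNA turns up in the product despite a column designed to remove it, probably because tough bacteria survive a buffer meant for human cells. Breaking them with small beads first lets the column work. In both cases, a treatment acts only on what is exposed to it.

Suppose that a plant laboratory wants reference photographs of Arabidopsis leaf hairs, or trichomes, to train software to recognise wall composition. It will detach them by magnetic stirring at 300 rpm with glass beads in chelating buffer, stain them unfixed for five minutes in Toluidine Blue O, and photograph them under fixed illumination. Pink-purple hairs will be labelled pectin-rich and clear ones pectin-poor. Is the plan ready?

Here too, a reagent must get into a whole structure that has been treated mildly, and any delay will pass for a lack of target. The dye corresponds to the modifying chemical, and the undamaged hair to the unopened cell or surviving bacterium. Most hairs would be labelled pectin-poor, and the software might really learn to recognise damage.

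The plan needs one change, although it involves neither detergent nor harder beating. Vortexed trichomes mostly colour within five minutes, whereas stirred ones stay pale, probably because they are less permeable, and are pink-purple after an hour. The laboratory should mix equal volumes of suspension and 0.02% dye, leave the closed tube for 60 minutes in the dark at room temperature, and only then take its photographs.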